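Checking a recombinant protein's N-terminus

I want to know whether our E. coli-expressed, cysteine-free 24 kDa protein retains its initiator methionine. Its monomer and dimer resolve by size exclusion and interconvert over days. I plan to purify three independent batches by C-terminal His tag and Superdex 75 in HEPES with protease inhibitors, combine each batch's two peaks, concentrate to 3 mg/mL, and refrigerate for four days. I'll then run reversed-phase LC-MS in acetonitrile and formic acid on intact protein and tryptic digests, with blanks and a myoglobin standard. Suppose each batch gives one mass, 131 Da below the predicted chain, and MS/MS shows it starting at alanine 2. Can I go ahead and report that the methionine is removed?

I start with the chain as it leaves the ribosome. Its formyl group is removed, and methionine aminopeptidase then meets a methionine followed by alanine, a small residue that strongly favours cleavage. A loss of 131 Da is what that would produce, but I should check whether anything later could imitate it.

The protein's longest wait is four days in the refrigerator, where a contaminating aminopeptidase might trim it, since inhibitor cocktails don't block every enzyme. However, that would require a trace contaminant to survive two columns and work to apparent completion in the cold, in all three batches, while stopping after exactly one residue. I would expect leftover full-length chain or ragged ends from such trimming, and a single mass argues against both.

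During the same wait, the pooled and concentrated molecules will exchange between monomer and dimer. That would matter if you were assigning a terminus to each form, but association neither removes nor restores a residue. With no cysteines there are no disulfides to hold the chains together, and acidic acetonitrile should separate them. Pooling also avoids discarding a variant that prefers one peak, while the C-terminal tag should capture chains regardless of how they begin.

Could a methionine-bearing population go unseen? Its terminal tryptic peptide might be poorly recovered, but intact 24 kDa chains differing by one residue should ionise similarly and be easily resolved by mass. Fragmentation in the source is unlikely to remove one residue from every molecule, and MS/MS independently places the loss at the N-terminus.

I would go ahead as planned. Given those results, I am confident you can report that the initiator methionine is removed, with no retained form detected in these preparations. The risk that handling created the result looks very small.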